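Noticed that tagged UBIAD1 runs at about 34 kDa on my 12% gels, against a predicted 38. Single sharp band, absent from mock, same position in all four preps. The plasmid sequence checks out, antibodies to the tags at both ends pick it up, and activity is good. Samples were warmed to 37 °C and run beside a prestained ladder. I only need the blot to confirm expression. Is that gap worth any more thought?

No, that gap is normal for a protein like UBIAD1. Proteins with many transmembrane helices often run 10 to 20% below their predicted mass because they bind SDS differently and don't fully unfold, and prestained ladders can be off by a few kDa as well.

The only real concern would be truncation, and you've covered that by detecting both end tags on the same band. With the correct sequence, a clean mock and good activity, expression is confirmed.

Keep warming the samples at 37 °C, since boiling tends to aggregate membrane proteins, and describe the band in your legend as migrating at approximately 34 kDa (predicted 38 kDa).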